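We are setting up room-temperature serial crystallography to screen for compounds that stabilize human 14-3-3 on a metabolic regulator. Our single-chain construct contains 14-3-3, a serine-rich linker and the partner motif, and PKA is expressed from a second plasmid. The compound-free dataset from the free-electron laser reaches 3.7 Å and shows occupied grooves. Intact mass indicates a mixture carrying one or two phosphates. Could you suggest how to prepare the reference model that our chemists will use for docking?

First establish which segment is bound, because pasting in the expected motif could give your chemists the wrong surface. The second phosphate may be on the linker. PKA can apparently act on a serine shortly before the motif's arginines, and 14-3-3 may accept that segment backwards.

1. List the tail's serines and threonines, noting arginines two or three places away in either direction. Locate the phosphates by tandem mass spectrometry, remembering that modification does not prove binding.

2. In maps computed without peptide, measure from the bound residue to each nearby conserved C-terminal tryptophan, including symmetry mates. A site n residues later spans at most about 3.5 × n Å between alpha carbons.

3. Above all, trace the tether and count its residues. Closeness alone settles nothing, but an unbroken route too short for the motif suggests linker binding.

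4. Refine all feasible sites identically in both orientations, comparing omit density and geometry per groove. Leave undecided grooves as backbone and phosphate, labeled ambiguous.

Your motif may well be bound normally, as reversal is barely documented. Before screening, check against a construct whose linker has no serine or threonine, or use a synthetic peptide with one defined phosphate.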